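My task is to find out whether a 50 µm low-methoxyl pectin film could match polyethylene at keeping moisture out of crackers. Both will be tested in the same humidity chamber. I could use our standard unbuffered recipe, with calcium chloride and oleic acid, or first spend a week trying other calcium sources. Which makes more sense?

Drifting humidity would normally worry me, but both materials will share a chamber.

I do recognise a crosslinker that can shift the pH and discharge its own binding sites. Chloride takes pectin toward pH 3.5, and equimolar propionate or acetate can improve the oxygen barrier, probably by leaving more carboxylates to bridge. Labs disagree about that, so for an oxygen project I would check the salts side by side.

The effect may well occur in my films, but it would have to close an enormous gap to change this decision. Pectin is hydrophilic and remains a poor water vapor barrier with any of those salts. I will use the standard chloride recipe and run the moisture test.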